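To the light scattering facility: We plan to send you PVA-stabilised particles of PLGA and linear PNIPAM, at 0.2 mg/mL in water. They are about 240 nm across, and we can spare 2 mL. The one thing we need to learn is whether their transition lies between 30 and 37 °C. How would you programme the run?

Thank you for the details. Your particles have no permanent network, so they can reassemble as they pass through the transition. Structures formed in that way can keep a size that reflects how quickly they were made. With uncrosslinked PNIPAM, slow heating leaves larger hot particles than a jump does, and a stepped run can badly understate the reduction.

That may well happen to your sample. However, you are asking where the change occurs, and your answer won't use the final diameter. Small steps are the right way to locate it.

We will therefore take five readings at 25 °C, go from 30 to 37 °C in 1 °C steps, and finish at 38, 40 and 60 °C. Our report will give the temperature at which the size starts to change.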